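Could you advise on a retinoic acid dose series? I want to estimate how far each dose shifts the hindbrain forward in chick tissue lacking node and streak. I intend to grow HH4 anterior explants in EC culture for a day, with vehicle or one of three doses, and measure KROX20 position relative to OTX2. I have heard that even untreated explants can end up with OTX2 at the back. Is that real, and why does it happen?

Yes, it is real, and common when explants are loosely confined with the midline cut gaping. At HH4 the cause is mechanical. The two sides of the neural plate grow apart from one another, collide and fold backwards into the gap, carrying OTX2 behind KROX20. Room to spread perhaps adds to this, although the gap could be enough. Your dose curve would mix tissue movement with the drug response.

In every group, nudge the edges into contact with an eyelash knife. Ring each explant closely with small burns in the membrane, using a 250°C soldering iron. Recheck contact, note the original axis and incubate for 24 hours. In untreated tissue, this heals the midline and preserves order.

Run tightly confined intact embryos alongside. Add a CHORDIN stain and treat the positives, roughly a fifth, as a separate group containing node-derived tissue. Cut spares, because around a third lack KROX20 even without drug. Should a closed explant reverse, film others for reopening. Fit your curve only to healed, CHORDIN-negative explants showing both markers.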